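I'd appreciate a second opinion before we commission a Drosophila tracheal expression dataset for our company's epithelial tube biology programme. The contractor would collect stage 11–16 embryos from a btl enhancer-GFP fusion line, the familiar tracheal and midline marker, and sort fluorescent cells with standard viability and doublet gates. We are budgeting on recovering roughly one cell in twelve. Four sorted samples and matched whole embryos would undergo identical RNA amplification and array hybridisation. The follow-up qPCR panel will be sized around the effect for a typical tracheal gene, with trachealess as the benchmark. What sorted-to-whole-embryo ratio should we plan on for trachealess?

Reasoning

What is the best the sort could do? If one cell in twelve is collected, and those cells hold all the trachealess RNA, enrichment is about twelvefold. That assumes similar RNA content per cell. I treat it as a rough ceiling.

Which cells actually enter the tube? An embryo has about 1,600 tracheal cells among tens of thousands, so they make up only a few percent. One in twelve is more than that. Midline cells explain part of the excess. The rest could be autofluorescent cells or cells with weak reporter expression elsewhere. Viability and doublet gates would not remove either kind. I therefore suspect that half or more of the sorted cells may not be tracheal.

Which trachealess RNA misses the tube? The gene is also expressed outside the tracheae, including in the salivary duct. GFP takes time to accumulate and mature, so the youngest tracheal cells may be too dim. Older ones form tightly joined tubes, and may be filtered out as clumps or rejected as doublets. The whole embryos retain all of this RNA. Loose cells, meanwhile, pass easily through dissociation and gain ground in the sort.

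What does that leave? If the collected twelfth captures a third to a half of the transcript, the true ratio is four to six. Those fractions are my guesses. Does identical processing preserve the ratio? It cancels much of the amplification bias, but array background and cross-hybridisation still tend to compress differences. Your qPCR may therefore read somewhat higher than the array.

I would plan on about threefold for trachealess on the array, with twofold to fivefold plausible. I am fairly confident it will fall well short of twelve, and less sure of the exact figure. Since many tracheal genes are also expressed in other epithelia, size the qPCR panel to detect twofold enrichment.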